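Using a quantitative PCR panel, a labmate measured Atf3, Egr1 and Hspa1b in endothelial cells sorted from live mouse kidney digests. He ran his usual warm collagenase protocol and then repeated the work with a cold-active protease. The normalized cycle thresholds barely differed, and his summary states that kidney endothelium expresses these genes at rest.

Matching thresholds leave the question open. PCR measures abundance regardless of when RNA was made, and cold digestion can provoke stress transcription too. He should include 10 mM 4-thiouridine in a dark, 30-minute digestion, treat the sorted cells' RNA with iodoacetamide, and sequence it, since his panel cannot read the resulting T-to-C changes. He should compare conversions per sequenced reference T with unlabeled digests and, where feasible, directly homogenized kidneys from mice labeled equally long. Excess labeling after digestion suggests induction, although whole kidney has a different cell composition.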